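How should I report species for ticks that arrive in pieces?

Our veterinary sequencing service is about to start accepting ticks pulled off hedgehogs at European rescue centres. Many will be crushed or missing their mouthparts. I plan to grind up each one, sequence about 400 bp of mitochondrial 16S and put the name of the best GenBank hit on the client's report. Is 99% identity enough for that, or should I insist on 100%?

Best answer: A BLAST result comes from comparing your read with whatever other people have deposited, under whatever names they supplied. The percentage measures similarity and leaves the name untested. For instance, 16S from *Ixodes acuminatus* is identical to part of JN248424.2, a complete mitogenome labelled *I. ricinus*. That record may be faulty in this region, or the tick behind it may have had mitochondria from another species. Insisting on 100% lets such a hit straight through. A species with no deposited 16S will also never show up as a rival hit.

I would set up the service this way.

1. Photograph each tick, extract from a portion and store the rest.
2. List the species plausible on hedgehogs in your clients' areas, including *I. hexagonus*, *I. ricinus* and the rarer candidates. Search GenBank for 16S under each name and its synonyms.
3. Collect several independently identified records per species. Where these are lacking, you can sequence two to five intact specimens named by morphology.
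4. Align those records with your reads and their top hits, cut everything to the exact amplicon, and build a maximum-likelihood tree with bootstrap support.
5. Check that both the read and its hit sit among the other members of the named species, with all the candidates present in the tree.
6. If a reference sits elsewhere, try withholding it until it can be verified. See whether that helped by running known ticks that are not in the revised database.
7. For any tick that fails step 5, sequence COI and have the surviving structures examined.

Print a species name for ticks that pass step 5, or whose morphology and COI agree. When a tick fails and is too damaged to examine, keep the remains and tell the client that its identification is provisional.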